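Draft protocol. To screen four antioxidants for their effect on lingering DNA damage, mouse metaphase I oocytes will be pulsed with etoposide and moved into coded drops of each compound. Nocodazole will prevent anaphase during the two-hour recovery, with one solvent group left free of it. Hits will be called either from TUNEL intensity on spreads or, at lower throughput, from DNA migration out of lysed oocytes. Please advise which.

Comments. The first option rewards any loss of labelling, in material liable to restructure. Targets that become inaccessible will score as eliminated. Huntingtin deposits illustrate the danger: one antibody leaves their centres dark while another stains them, probably because the first site is less available within.

Here the unseen targets would be breaks. Bivalents recovering from damage without microtubules become disorganised, and TUNEL can dip below repairing controls although damage stays, probably because the enzyme is excluded. A useless compound could thus appear protective. Choose the second option, the comet assay.

1. Compare each compound with solvent under the same nocodazole treatment, including undamaged and freshly damaged references.
2. Score cruciform bivalents after recovery. Drug-only and immediate controls won't suffice, since disorganisation requires damaged oocytes to recover without a spindle.
3. Call hits from the fraction of comet signal remaining, and treat low TUNEL with persistent tails as probable under-detection.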